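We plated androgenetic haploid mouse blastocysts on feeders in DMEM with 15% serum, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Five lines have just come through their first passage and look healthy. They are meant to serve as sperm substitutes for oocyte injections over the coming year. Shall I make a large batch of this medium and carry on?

Switch now, or at the next passage, to serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX, and stay there. Keep the feeders, both inhibitors and LIF exactly as they are. Serum was needed to get outgrowths that could be passaged, but lines left in it gradually lose paternal H19 and IG-DMR methylation despite the inhibitors, and later yield fewer pups. Healthy early cultures will not warn you. Only a few lines support this schedule, so bisulfite sequence both regions now and at later passages.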